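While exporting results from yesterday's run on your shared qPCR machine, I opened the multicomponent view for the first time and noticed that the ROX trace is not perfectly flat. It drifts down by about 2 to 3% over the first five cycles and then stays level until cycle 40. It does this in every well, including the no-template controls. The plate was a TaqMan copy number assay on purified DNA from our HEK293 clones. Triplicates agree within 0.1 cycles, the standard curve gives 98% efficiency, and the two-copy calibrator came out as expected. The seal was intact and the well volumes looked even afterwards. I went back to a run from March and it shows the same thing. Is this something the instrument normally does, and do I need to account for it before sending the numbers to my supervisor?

Yes, this is normal, and you don't need to account for it. You can send the numbers as they are.

A small settling of the ROX signal over the first few cycles is common on qPCR instruments. Dye fluorescence is sensitive to temperature and its surroundings, and it often shifts slightly as the plate, seal and reaction mix equilibrate. Seeing the same pattern in every well, including the no-template controls, and again in March tells you that it has nothing to do with your DNA or with how you set up this plate.

ROX is there to correct for this sort of variation. The software divides the reporter signal by the ROX signal at each cycle, so changes affecting both dyes largely cancel, and it then subtracts the baseline. Your drift is also over well before the curves reach the threshold. Copy number is calculated relative to a reference assay and a calibrator, which further cancels effects shared across the plate. Triplicates within 0.1 cycles, 98% efficiency and a calibrator that behaves as expected all show that the run worked well.

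Leave ROX selected as the passive reference and keep your current analysis settings. If you ever see the early settling tilt the baseline of an amplification plot, start the baseline at about cycle 6 and end it a couple of cycles before the earliest curve rises. There is no reason to reanalyse this plate.

On future runs, the ROX patterns worth following up are a sudden step or spike, which usually means a bubble, a steady climb in a few wells, which suggests evaporation, or one well sitting far from the rest, which points to a pipetting error.

For your supervisor, I would include the calculated copy number and replicate range for each clone, and name the reference gene and calibrator. HEK293 cells are aneuploid, so the reference locus matters when interpreting the values. The ROX drift doesn't need a mention.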